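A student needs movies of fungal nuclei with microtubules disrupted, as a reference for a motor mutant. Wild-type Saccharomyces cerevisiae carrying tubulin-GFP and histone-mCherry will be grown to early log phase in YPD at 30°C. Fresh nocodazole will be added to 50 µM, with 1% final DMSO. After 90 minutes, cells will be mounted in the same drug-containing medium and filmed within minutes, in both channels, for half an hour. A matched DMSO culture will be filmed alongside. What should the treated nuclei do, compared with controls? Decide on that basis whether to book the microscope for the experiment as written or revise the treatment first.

Nocodazole at 50 µM is about 15 µg/mL, a conventional dose for depolymerizing microtubules in budding yeast. Could much of it be lost before reaching tubulin? It is poorly soluble in water, but a fresh preparation with 1% final DMSO in YPD is a normal way to deliver it. Yeast drug efflux and binding to medium components are already allowed for in that dose, and an early log culture presents little biomass to absorb it.

Ninety minutes at 30°C is roughly one cell cycle, enough for microtubules to disassemble and most cells to reach the spindle checkpoint. The wild-type strain should hold that arrest. Escape becomes more of a concern over several hours, whereas these movies end about two hours after addition.

Mounting is where the drug could most easily disappear, since its action is reversible and microtubules regrow quickly in drug-free medium. Here the cells stay in the same drug-containing medium and are filmed within minutes, so there is no washout step. Any surviving or returning microtubules would also show in the tubulin-GFP channel of the very cells being scored, which makes a separate pilot redundant. YPD adds some green background, but the control spindles will show what is detectable, and that culture also shares the solvent and illumination.

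What should the nuclei do, then? Most treated cells should be large-budded, with a single undivided histone-mCherry mass, usually in the mother and not reliably positioned at the neck. Tubulin should be diffuse, perhaps with residual dots at the spindle pole bodies. The nuclei should lose their rapid directed excursions and should not elongate or segregate into the bud. They will still jiggle and drift slightly, because thermal motion and other cellular forces remain, and this is the baseline wanted for the motor mutant.

Control cells should show spindles and astral microtubules, nuclear movement toward the neck, and anaphase in those that reach it during filming. The treatment should give a clear contrast with that behavior, so the student should book the microscope for the experiment as written.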